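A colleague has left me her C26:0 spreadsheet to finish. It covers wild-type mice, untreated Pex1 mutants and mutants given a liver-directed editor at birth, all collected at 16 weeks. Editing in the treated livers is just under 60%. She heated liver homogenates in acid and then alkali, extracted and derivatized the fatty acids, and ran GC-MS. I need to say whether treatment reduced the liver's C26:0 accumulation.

What matters most is confirming what her numbers represent. Acid and alkali release esterified chains, so this is total hepatic C26:0, measured in the organ that was corrected. That is exactly the quantity I was asked about.

I would hesitate if she had measured intact C26:0-lysophosphatidylcholine, a small pool with its own turnover that can stay at untreated levels for months after successful liver correction. Her preparation sums the chains across lipids, so I can read the result in the ordinary way. With this much editing at this age, I expect values approaching wild type.

I will check that untreated mutants sit clearly above wild type, then compute (untreated − treated) / (untreated − wild type) from the group means. Resampling mice within each group will give me a confidence interval.

A value near 1 means that the excess has largely gone. A value near 0 with a narrow interval means that it has not, and I would then question how well the correction worked. I can finish this from the spreadsheet without ordering another assay.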